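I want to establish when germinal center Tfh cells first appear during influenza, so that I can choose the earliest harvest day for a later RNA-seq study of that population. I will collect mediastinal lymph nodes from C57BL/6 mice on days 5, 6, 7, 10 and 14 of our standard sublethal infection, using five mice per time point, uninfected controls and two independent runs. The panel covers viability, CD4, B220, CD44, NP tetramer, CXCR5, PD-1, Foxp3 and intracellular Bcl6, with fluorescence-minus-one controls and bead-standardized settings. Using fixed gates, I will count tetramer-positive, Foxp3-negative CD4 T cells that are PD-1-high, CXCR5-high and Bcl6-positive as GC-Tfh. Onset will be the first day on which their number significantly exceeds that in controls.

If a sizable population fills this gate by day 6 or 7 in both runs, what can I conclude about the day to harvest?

High PD-1, high CXCR5 and Bcl6 identify GC-Tfh well in a node with established germinal centers, because that is where the brightest cells tend to sit. On day 6 my nodes may have no germinal centers at all. Virus has to replicate, dendritic cells have to bring antigen from the lung, and B cells have to expand before seeding follicles. Meanwhile, T cells raise Bcl6 and CXCR5 during priming and at the T cell and B cell border, and abundant antigen drives PD-1 up. Precursors could therefore fill my gate days before any become germinal center residents, although results on this differ between labs.

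I am less worried about the measurement itself. Foxp3 removes follicular regulatory cells, the tetramer excludes bystanders, and beads with fixed gates make drift an unlikely explanation. But precursors would pass all of those checks, and would do so in both runs. The statistics cannot separate them either. Uninfected nodes hold almost no NP-specific cells, so clonal expansion with even a modest bright tail could give a significant onset.

That matters for the sequencing, since I could end up describing recent activation and early Tfh differentiation as the germinal center program. I can get a hint from Bcl6 in the B220-positive cells already in my panel, although B cells also begin expressing it before they form a germinal center. What I am missing is location, and I lose that when I dissociate the node.

So a full gate on day 6 or 7 would show that NP-specific cells with this phenotype have appeared. I am quite sure it cannot set the harvest day alone. I expect the right day to be somewhat later, though I am much less sure by how much.

I will keep the time course and add parallel mice for node sections on days 6, 7 and 10, leaving the flow nodes whole for counting. Staining IgD, Bcl6, CD4 and PD-1 should show whether there are IgD-negative, Bcl6-positive B cell clusters with PD-1-bright T cells inside. I will harvest on the earliest day when most mice have those structures and the gate holds enough cells to sort.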